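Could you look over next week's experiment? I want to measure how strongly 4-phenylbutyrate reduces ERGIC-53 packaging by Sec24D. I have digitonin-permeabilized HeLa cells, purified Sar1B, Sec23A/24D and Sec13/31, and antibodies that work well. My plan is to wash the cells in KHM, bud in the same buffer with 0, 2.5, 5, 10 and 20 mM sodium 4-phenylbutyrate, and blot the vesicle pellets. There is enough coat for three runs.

Change the buffer before spending that coat. KHM supplies about 110 mM acetate, which binds the Sec24 B-site arginines that your drug targets, so you risk weak baseline capture and underestimated inhibition. Bud in 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Permeabilizing in KHM is fine, provided you wash and resuspend in chloride. Dialyze the coat into chloride too, and add NaCl so every dose has equal sodium. How much acetate interferes is unknown, so compare both anions at matched ionic strength, with and without drug.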